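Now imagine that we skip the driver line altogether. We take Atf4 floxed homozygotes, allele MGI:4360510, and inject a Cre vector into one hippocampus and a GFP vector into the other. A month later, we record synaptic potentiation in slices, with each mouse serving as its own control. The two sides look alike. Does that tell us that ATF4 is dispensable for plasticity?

It does not, because both sides probably lacked ATF4 all along. This allele's loxP cassette disrupts the first splice donor, and it reportedly acts as a null without Cre. The protein evidence covers just one tissue in one colony, so check your own mice. Before injecting any untested floxed line, sequence the insertion junctions. Then induce the protein, here with thapsigargin in cultured neurons, and compare Cre-negative homozygotes with wild-type littermates. If only the wild types make it, Cre has nothing to take away, and you need a different allele.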